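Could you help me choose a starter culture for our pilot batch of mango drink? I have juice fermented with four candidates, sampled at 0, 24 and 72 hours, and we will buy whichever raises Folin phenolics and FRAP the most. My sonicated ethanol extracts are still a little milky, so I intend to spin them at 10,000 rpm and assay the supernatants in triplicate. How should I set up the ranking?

Those milky extracts contain solids that may carry part of the response you are ranking. Spinning first can cost up to about a third of it, and prefiltering also loses material. A starter that merely changes how much stays with the pulp could win, with excellent triplicates. I would proceed this way.

1. Mix each extract before pipetting and develop the colour with the solids present.
2. Only then pass it through 0.22 μm Nylon 66 and read at once. Stagger the tubes so slow filtration does not lengthen some reactions.
3. Handle standards and reagent blanks likewise. Check for dye binding by comparing filtered and unfiltered reacted standards, include a filtered sample blank without colour reagent, and confirm that two dilutions agree.
4. Rank the starters in each assay by 100 × (final value/initial value − 1).

This effect is not established for mango, so also run your spun version on each starter's initial and final extracts to see whether the winner changes. Describe the winner as increasing reducing capacity, since both assays also detect ascorbate.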